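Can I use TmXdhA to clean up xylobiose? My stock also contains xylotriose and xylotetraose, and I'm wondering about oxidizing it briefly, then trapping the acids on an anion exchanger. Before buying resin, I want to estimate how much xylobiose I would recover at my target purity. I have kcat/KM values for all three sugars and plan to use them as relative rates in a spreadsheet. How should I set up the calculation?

Replace those relative rates with measurements on your stock, or you could reject a workable idea. Recovery depends on how far the longer sugars run ahead. In an equimolar mixture, TmXdhA oxidizes them severalfold faster than xylobiose, although the constants don't even predict a doubling. Your proportions may behave differently, and I know of no test of this as a purification.

React small portions of the stock in triplicate under the exact conditions you would scale up, with each pure sugar alongside and a control lacking dehydrogenase. Stop aliquots at 1, 3, 7 and 24 hours. The intermediate ones count most, since xylobiose eventually gets oxidized too. Quantify all the sugars and acids with standards, using hydrophilic interaction chromatography and evaporative light scattering detection.

Give each time point a spreadsheet row. Recovery before column losses is remaining xylobiose divided by starting xylobiose. Molar purity after acid removal is remaining xylobiose divided by all remaining neutral sugars. Find the earliest row that meets your purity target, and buy the resin if its recovery is acceptable.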